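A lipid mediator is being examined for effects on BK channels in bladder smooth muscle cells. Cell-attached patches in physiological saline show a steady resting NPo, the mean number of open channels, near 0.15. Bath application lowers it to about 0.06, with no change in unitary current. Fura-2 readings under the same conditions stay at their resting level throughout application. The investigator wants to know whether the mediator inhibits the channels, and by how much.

The ordinary comparison of activity before and during application is appropriate. That comparison becomes misleading when an agonist raises cytosolic calcium, which stimulates BK channels and conceals inhibition, particularly if resting openings are very rare. In those circumstances, calcium is first held high with ionomycin. Here the mediator leaves calcium unchanged and there is ample resting activity, so an ionophore is unnecessary.

1. Continue recording in physiological saline, using the same pipette potential and temperature throughout. Both can affect gating.
2. Collect three to five minutes of baseline. Divide it into successive segments and check that they agree, extending the record if they do not.
3. Apply the mediator, allow the response to settle, and collect a comparable stretch. Wash it out if the seal permits, since recovery argues against rundown.
4. Measure the time t_j spent with exactly j channels open. For a period of length T, calculate NPo = Σ(j × t_j)/T.
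5. Calculate fractional inhibition for each patch as 1 − NPo(mediator)/NPo(baseline). The values given yield 1 − 0.06/0.15, or 60%.
6. Treat separate cells with vehicle on the same schedule. Their decline, if any, shows how much of the change could be due to time or solution exchange.
7. Check unitary amplitude in every recording. The cell's membrane potential is unclamped in this configuration, and a shift could alter opening. The constant amplitude seen so far argues against that explanation.
8. Repeat with cells from several animals, and compare the fractional changes with those in the vehicle group.

Provided that vehicle-treated patches remain stable, the decrease can be read at face value. The mediator inhibits BK activity by a little more than half at resting calcium. Identifying the receptor and messenger responsible is a separate task for antagonists and pathway inhibitors.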